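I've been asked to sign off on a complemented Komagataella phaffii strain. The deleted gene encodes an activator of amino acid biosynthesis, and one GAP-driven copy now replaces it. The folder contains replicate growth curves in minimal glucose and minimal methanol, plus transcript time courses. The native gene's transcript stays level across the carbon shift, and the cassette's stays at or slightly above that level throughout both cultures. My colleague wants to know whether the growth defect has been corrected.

My first question is whether the replacement has an induced level to keep up with. That is what goes wrong with MIT1: the native gene surges on methanol, one GAP copy supplies too little, and the cells grow slowly and clear formaldehyde late. For that gene I would ask for a copy-number series.

This activator has no such surge. Its native transcript is flat, and the cassette keeps pace on both carbon sources, including the late samples. I see no supply gap, and so no reason to build more strains or set up formaldehyde assays.

I'll treat it as routine complementation. I'll confirm the integration record, fit the logarithm of cell density against time over each exponential phase, and compare growth rates and final densities for the parent, deletion, and complemented strain within each medium. If the deletion shows its defect and the complemented strain returns to the parent's range, with replicates tight enough to reveal a meaningful difference, I'll sign it off for those conditions.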